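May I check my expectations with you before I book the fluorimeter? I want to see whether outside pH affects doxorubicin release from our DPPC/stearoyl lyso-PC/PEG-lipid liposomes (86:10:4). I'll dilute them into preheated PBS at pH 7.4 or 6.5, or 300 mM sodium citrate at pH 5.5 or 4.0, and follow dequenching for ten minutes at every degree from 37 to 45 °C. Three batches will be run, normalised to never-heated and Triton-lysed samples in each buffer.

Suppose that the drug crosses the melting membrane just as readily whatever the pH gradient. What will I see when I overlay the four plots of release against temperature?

Let's separate what the membrane does from what the fluorimeter sees. We've assumed that crossing is independent of the pH gradient, so the curves could only separate if the buffers changed the signal or moved the melting transition.

We can take the signal first. Doxorubicin is mostly positively charged from pH 4 to 7.4, and its chromophore's phenolic groups ionise well above that range, so its brightness should change little. Citrate can aggregate doxorubicin at the high concentrations inside liposomes, but released drug will be at micromolar levels and should still dequench. Any modest difference in brightness is removed by our never-heated and Triton references in each buffer, provided we compare them at matched temperatures.

Then we have the membrane. Going from PBS to 300 mM citrate changes ionic strength and osmolarity as well as pH. However, phosphatidylcholine stays zwitterionic across this range, and ten minutes at pH 4 causes negligible hydrolysis. Concentrated salt might nudge the transition by a degree or so at most, as a rough estimate. That could show at one point on the steep part of the curve, but would not change its overall shape.

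So we should see four nearly superimposed curves, with little release at 37 °C, a sharp rise around 39–41 °C, and high release from about 41–42 °C upwards. If a small offset groups both citrate curves apart from both PBS curves, we should attribute it first to buffer composition, since the pairs within each buffer are our cleanest pH comparisons. You can book the fluorimeter.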